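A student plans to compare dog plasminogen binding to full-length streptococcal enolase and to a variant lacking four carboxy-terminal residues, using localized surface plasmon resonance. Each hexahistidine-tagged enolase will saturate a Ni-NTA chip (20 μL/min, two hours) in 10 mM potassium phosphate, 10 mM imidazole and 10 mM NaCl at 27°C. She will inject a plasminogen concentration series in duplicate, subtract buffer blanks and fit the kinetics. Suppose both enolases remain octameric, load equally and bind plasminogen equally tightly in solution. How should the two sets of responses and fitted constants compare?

Your comparison depends on whether the two surfaces differ in anything besides those four residues. The main candidate is their response to immobilization. A carboxy-terminal truncation could loosen the octamer during two hours at low salt, exposing plasminogen sites or shedding protein. But you have stipulated that both remain octameric and load equally, which removes the main route to a difference. With the same tag placement, they should be presented similarly, and the roughly 1% mass difference is negligible. Losing terminal lysines might have weakened binding, but equal solution affinity already excludes that.

I would also consider plasminogen sticking to the chip itself, since the ionic strength is low and buffer blanks cannot subtract analyte binding. Saturating with enolase and including 10 mM imidazole should limit binding to free nickel. With equal coverage, what remains should be similar on both surfaces. It could bias both fitted affinities, but creating a difference would require substantially more exposed surface on one chip. A surface loaded with an unrelated His-tagged protein would help if she needs absolute values.

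Finally, densely packed octamers can cause transport limitation and rebinding, slowing the apparent association and dissociation. These effects depend on site density, flow and the analyte, all of which are matched, so they should distort both fits in much the same way.

She should see closely overlapping responses at each concentration, with similar maximum responses and apparent dissociation constants that agree within chip-to-chip variation. Similar on and off rates are also the likeliest result, although equal affinity strictly fixes only their ratio. The fitted constants may differ from solution values, but the comparison should show no meaningful effect of the truncation.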